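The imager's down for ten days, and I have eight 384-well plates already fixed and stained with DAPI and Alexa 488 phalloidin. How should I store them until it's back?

Keep them in PBS, tightly sealed, at 4 °C in the dark. Ten days is usually fine for formaldehyde-fixed cells. DAPI holds up well, though phalloidin slowly comes off actin, so expect some loss of signal.

Leave 50 to 80 µL of PBS per well, with 0.02 to 0.05% sodium azide to prevent growth. Sterile PBS will do if you have no azide. Press on adhesive foil seals, especially around the edges, where wells dry first, and put the plates in a closed box with a damp paper towel. Keep them away from the back of the fridge, where they could freeze.

On imaging day, let them warm for 30 to 60 minutes while still sealed to avoid condensation and focus drift. Spin briefly, wipe the bottoms, and check a few control wells. Set the exposures afresh and image all eight as close together as possible, normalizing to each plate's controls.

If the background has risen, wash once with PBS. If the actin is too dim, restain with phalloidin at your usual concentration for 30 to 60 minutes and wash, treating all eight plates alike. If your readout depends on actin intensity or fine fibers, I'd plan on restaining just before imaging anyway.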